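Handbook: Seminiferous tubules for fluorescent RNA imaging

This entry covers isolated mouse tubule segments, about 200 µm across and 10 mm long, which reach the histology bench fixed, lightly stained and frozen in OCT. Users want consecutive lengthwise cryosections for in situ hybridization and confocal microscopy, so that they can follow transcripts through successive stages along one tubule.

Blocks are usually aligned by their faces, but about one degree of hidden tubule tilt eliminates every end-to-end section.

1. Cut blank OCT flat on the chuck to establish the blade's plane.
2. Lock the head and mark the chuck to preserve that plane.
3. Transfer the cold tubule without its old OCT, so that it touches throughout.
4. Freeze it quickly under chilled OCT, so that the bed stays flat.
5. Retract, reseat, equilibrate and collect from first contact, because sections are few.

Evidence is sparse, so check probe signal against untransferred spares.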